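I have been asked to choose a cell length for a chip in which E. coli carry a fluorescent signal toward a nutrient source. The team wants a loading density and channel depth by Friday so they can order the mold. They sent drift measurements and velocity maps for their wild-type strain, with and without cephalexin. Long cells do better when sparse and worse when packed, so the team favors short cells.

My recommendation depends on why the packed long cells slow their advance. Cephalexin elongation can make cells expressing Antigen 43 aggregate far more, and clumps might reduce drift. That bias isn't well characterized, so I can't subtract it. Good performance when sparse tells me little about what happens on contact.

I'll request images of both preparations at the heaviest loading, held for a full chip run. If they stay dispersed, the comparison stands. If Antigen 43 is clumping them, I need both lengths remeasured in Δflu. I'll want evidence that the untreated deletion strain swirls and chemotaxes like its parent, and that its long cells swim normally and stay apart.

Then I'll compare drift at matched volume fraction in each candidate depth, also dividing by motile fraction and squared swimming speed to separate sensing from speed. The ranking could flip. Nonsticky long cells may swirl less and keep more chemotaxis in channels a few tens of micrometers deep, though support for that is limited. The mold should wait for this check.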